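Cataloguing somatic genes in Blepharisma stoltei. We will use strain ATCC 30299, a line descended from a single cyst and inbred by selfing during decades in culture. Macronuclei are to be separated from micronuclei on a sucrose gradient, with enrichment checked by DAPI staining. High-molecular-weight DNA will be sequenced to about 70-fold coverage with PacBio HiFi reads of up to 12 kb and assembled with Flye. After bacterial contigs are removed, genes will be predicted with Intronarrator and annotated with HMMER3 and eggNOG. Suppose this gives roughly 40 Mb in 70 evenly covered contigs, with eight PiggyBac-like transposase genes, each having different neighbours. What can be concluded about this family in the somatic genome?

What you are counting is assembled sequence that resembles a transposase, so the question is whether anything besides separate somatic loci could give eight hits. Divergent alleles could be assembled separately, fragmenting the genome and counting genes twice. That would require substantial heterozygosity, which is unlikely after descent from one cyst and decades of selfing. Split alleles would also tend to show half coverage and matching neighbours, whereas you have even coverage and eight different neighbourhoods.

Micronuclear carry-over deserves a thought too, because ciliate germlines harbour transposons and DAPI cannot establish complete purity. However, macronuclear DNA is highly amplified even before your enrichment. If these genes were confined to the germline, they would appear on thinly covered contigs or as insertions supported by a small minority of reads. Reaching about 70-fold coverage would take massive contamination or highly repeated elements, and neither fits single loci embedded in evenly covered contigs. HiFi reads of this length can also link the genes directly to their flanks, making stray bacterial sequence or misjoins poor explanations.

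You can conclude that the somatic genome of ATCC 30299 encodes a family of eight detectable PiggyBac-like transposase genes at distinct loci, best read as paralogues. Very divergent members could have escaped annotation, and germline copies are not catalogued here. Their presence in the macronucleus makes them candidates for domesticated transposases, but it does not establish catalytic activity, mobility or a role in DNA elimination. Catalytic residues, flanking terminal repeats and expression during conjugation would be the next things to examine.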